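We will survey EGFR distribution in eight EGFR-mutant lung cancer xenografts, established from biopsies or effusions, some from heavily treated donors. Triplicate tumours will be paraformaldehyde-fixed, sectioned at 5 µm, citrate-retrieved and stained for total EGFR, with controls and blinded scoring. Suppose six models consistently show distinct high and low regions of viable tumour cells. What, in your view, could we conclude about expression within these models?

Let's start with what this staining method was built for: aldehyde-fixed human tumour tissue, cut a few micrometres thick. It relies on reasonably even fixation, an epitope that retrieval can expose, and our ability to recognise intact tumour cells. Our xenografts contain human carcinoma cells, and paraformaldehyde gives essentially the same crosslinks as formalin, so those assumptions carry over well. The new ingredient is mouse stroma and immunoglobulin, which could give background with a mouse primary antibody, but our controls and scoring of viable tumour cells address that.

Could uneven fixation draw the patches for us? It can, particularly in a large specimen, but we would expect a gradient from rim to core, or weak staining near damaged tissue. To explain our result, it would have to mimic distinct viable regions repeatedly across triplicates in six models. That is unlikely, especially if high and low regions adjoin at similar depths, which we can see on the slides we already have.

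Next we might ask whether growth in mice, or the donors' treatment, produced the pattern. Either could select subclones or alter receptor regulation, and the effect could be substantial. But we are asking about expression within these models. A difference caused by earlier therapy or the mouse environment is still a real difference in the xenograft. Its origin would matter if we extended the claim to untreated patients.

So we can conclude that total EGFR protein expression is reproducibly heterogeneous within tumours in six of the eight models, with high and low regions of viable cells coexisting despite their EGFR-mutant background. The stain does not separate mutant from wild-type receptor, measure signalling, or tell us whether the regions are stable clones or reversible states. Those are further questions, and the finding of regional heterogeneity stands without answering them.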